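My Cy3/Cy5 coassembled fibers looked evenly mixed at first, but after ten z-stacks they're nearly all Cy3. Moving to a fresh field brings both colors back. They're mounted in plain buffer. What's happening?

Your Cy5 is almost certainly photobleaching. It usually fades faster than Cy3 in oxygenated buffer, and a fresh field looks normal because it hasn't been exposed. Cy3 may also brighten as it loses its FRET acceptor, and some Cy5 can photoconvert to a Cy3-like emitter, both of which exaggerate the shift.

To confirm, zoom out over a used field and look for a Cy5-dark patch matching the illuminated area. For the next session:

- Cut the red laser power to a quarter or so, take fewer slices with less averaging, and raise the gain.
- Focus using Cy3, then acquire sequentially with Cy5 first.
- Mount in fresh oxygen scavenger, typically 0.5 mg/mL glucose oxidase, 40 µg/mL catalase and 1 to 5% glucose, plus 1 to 2 mM Trolox. Seal the chamber and buffer it well, because this mix acidifies and could alter your fibers. PCA/PCD is better for long sessions or pH-sensitive assemblies.
- Leave out thiols such as mercaptoethanol, which make Cy5 blink.

If you need long time series and it still fades, switch to ATTO 647N, checking that this more hydrophobic dye doesn't change assembly.

Your existing data are still useful. Judge mixing from the first stack of each field only, since the later color change isn't evidence of sorting.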